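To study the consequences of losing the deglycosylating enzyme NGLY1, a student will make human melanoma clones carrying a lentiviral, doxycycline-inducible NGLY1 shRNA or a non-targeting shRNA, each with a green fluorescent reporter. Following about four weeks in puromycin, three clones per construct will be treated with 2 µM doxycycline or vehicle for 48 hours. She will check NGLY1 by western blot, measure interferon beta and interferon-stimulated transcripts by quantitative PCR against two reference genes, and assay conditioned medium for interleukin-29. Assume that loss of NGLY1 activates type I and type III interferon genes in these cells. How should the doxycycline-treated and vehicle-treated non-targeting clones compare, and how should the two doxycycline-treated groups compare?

Imagine that the blot shows good knockdown, the non-targeting clones stay quiet and interferon rises, yet NGLY1 loss turns out not to be responsible. The step your controls cannot see is something peculiar to the NGLY1 hairpin's sequence, which might stimulate an RNA sensor or silence an unintended transcript. The non-targeting hairpin covers the general burden of hairpin expression, but three clones with one targeting sequence would all share a sequence-specific artefact.

How likely is that here? Short hairpins expressed from integrated vectors and processed by the cell are generally much weaker interferon triggers than long double-stranded RNA or transfected, triphosphate-bearing RNA. Any response to transduction should also have faded over four weeks. To reverse the expected comparison, the control hairpin would have to induce as much interferon as NGLY1 loss does, which is unlikely and would show against its vehicle control. An off-target contribution from the NGLY1 hairpin is possible, but given your assumption it would change the size of the response more readily than its direction. A second hairpin or a resistant NGLY1 rescue would secure the attribution.

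Doxycycline itself can disturb mitochondrial translation, which could feed into innate sensing. However, 2 µM is roughly 1 µg/ml, an ordinary induction dose, and I would expect little interferon from 48 hours of it. Both treated groups receive it, and your non-targeting comparison measures any effect.

The doxycycline-treated and vehicle-treated non-targeting clones should therefore look alike, with unchanged NGLY1, baseline interferon beta and interferon-stimulated transcripts, and low or undetectable interleukin-29. Compared with the treated non-targeting clones, the treated NGLY1 shRNA clones should have less NGLY1 protein, more interferon beta and interferon-stimulated transcripts, and more interleukin-29 in the medium. The size of the rise will probably vary among clones with the depth of knockdown reached by 48 hours.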